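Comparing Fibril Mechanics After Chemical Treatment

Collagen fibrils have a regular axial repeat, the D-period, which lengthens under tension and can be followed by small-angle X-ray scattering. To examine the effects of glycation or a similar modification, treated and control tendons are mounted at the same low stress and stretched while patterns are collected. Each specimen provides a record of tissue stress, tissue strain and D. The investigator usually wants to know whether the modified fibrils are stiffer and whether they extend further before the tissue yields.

The analysis depends chiefly on whether treatment has altered the period at mounting, D₀. Intensive methylglyoxal treatment can reduce it by 1–2 nm, a large share of the 2–2.5 nm that native fibrils gain before yield. The familiar strain, (D − D₀)/D₀, may then almost double with no change in the period finally reached. Working with D − D₀ preserves the ambiguity, while referring everything to the control D₀ makes taut, treated fibrils appear compressed.

Begin, therefore, by tabulating D₀ for each group and weighing the difference against control extension to yield. A negligible difference permits ordinary strain. Anything larger calls for plots of stress against absolute D, specimen by specimen.

Choose one endpoint, such as tissue yield at a 0.2% strain offset, and compare absolute D there. Examine the reflections as you do so. Beyond yield they widen, and in treated tissue they may separate into loaded and relaxing populations, which require a two-Gaussian fit.

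Next, divide the change in extension into its sources, with Δ denoting treated minus control:

Δextension = ΔD_yield − ΔD₀

State a confidence interval for every term, and add percentage strain as a secondary measure. Only a convincingly positive ΔD_yield justifies saying that treated fibrils attain a longer period.

Express stiffness in MPa/nm, as the greatest slope of smoothed fibril stress against D. Where the matrix carries negligible load, fibril stress equals tissue stress divided by fibril area fraction, about 0.74 for rat-tail tendon. Multiplying stiffness by D₀ gives a modulus, but reintroduces a slight dependence on the baseline. Enter batch as a factor in all group comparisons, because stresses can vary by about a third between batches.

As a check, convert reported strains back through D = D₀(1 + strain). If the groups converge, the extra strain largely represents recovery of the initial shortening.

Strain still validly describes extension from the mounted state, and equal periods need not mean equal molecular strain. Knowledge of the shortening rests on limited work at far above physiological doses, so measure it directly, particularly in aged or diabetic tissue.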